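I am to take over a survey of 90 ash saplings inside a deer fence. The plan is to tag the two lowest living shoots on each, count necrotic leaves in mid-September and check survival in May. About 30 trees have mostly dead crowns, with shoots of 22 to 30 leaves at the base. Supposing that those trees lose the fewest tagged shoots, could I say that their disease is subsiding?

People will ask about deer browsing, but the fence answers that. What bothers me is that one rule picks different structures on different subjects. Any gap between those structures then gets attributed to the whole individual. It reminds me of growing minipigs, where a skull opening comes to frame different brain tissue, and labels that have merely passed under bone seem to have vanished.

My view would slide from branches on good trees to collar sprouts on bad ones. I could report recovery while the remaining crown died unrecorded.

So no, I couldn't. Very vigorous shoots with more than 20 leaves can show much less necrosis and death despite a susceptible host, though the evidence is slight and the reason unknown. I'll tag two branch terminals per tree, noting origin, leaf count and crown dieback. Sprouts will get their own analysis, and I'll list trees with no live branches separately.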